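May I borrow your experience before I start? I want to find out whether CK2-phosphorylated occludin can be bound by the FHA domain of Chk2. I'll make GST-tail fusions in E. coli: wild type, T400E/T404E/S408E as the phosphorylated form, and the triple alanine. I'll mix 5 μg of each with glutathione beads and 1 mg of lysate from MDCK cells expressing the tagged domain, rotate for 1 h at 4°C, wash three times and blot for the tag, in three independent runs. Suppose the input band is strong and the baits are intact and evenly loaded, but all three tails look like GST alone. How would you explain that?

FHA domains recognise phosphothreonine through a pocket that grips both the phosphate and the threonine methyl group. Could glutamate stand in? It is smaller, carries one charge instead of roughly two, and lacks that methyl, so it generally fails here. E. coli won't supply the CK2 phosphorylation either, so none of your baits carries what the domain reads.

I'd therefore expect three blanks whether or not phosphorylated occludin binds, and the result would leave your question open. Instead, phosphorylate the wild-type tail with CK2 and ATP, confirm threonine phosphorylation, and repeat with phosphatase inhibitors. Compare no-ATP and kinase-treated alanine baits, and include a known phosphothreonine ligand to check that the domain works.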